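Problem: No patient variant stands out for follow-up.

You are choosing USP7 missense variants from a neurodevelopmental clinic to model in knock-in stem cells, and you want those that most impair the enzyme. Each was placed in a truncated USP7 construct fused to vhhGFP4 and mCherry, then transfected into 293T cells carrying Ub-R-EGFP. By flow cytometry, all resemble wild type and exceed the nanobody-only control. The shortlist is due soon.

Explanation: These readings cannot establish that any variant works. On a high-affinity nanobody, even dead USP7 stabilizes the reporter nearly as well as wild type, and better than the nanobody alone. A damaging variant is hidden just as a potent inhibitor would be.

Solution: Move the panel onto vhhGFP4 R35Q, changing the arginine immediately before the conserved framework 2 tryptophan. This weakens binding enough for the signal to require catalysis while keeping useful recruitment.

Run wild-type, catalytically dead and enzyme-free controls first. If the dead fusion remains bright, try E103Q instead. If wild type resembles untethered enzyme, binding is too weak. Confirm that FT671 lowers the wild-type signal.

Next, group cells into logarithmic mCherry bins and fit a four-parameter logistic curve to mean EGFP against mean mCherry. Find M, the mCherry level needed to cross an EGFP threshold set from untransfected cells. Shortlist the variants with the lowest M(wild type)/M(variant), including any that express but never cross.

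Caution: Variant ranking extends an assay established for inhibitors, so confirm candidates biochemically. Tethering bypasses natural substrate recognition, so a normal score does not prove a variant harmless.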